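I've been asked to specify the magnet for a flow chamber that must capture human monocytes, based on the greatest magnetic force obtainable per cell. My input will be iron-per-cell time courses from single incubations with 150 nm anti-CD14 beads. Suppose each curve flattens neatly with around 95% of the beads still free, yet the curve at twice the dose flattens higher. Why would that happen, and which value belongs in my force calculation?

The plateau moves with dose, so I can't call it capacity. With cells and beads like these, one incubation can stop at a third to a half of the attainable load despite all those spare beads. At a given field and gradient, force scales with bead number, so my maximum force could be two- to threefold too low.

I don't know the reason, and it isn't settled. A minority of good binders might run out, or crowding might slow binding to a crawl. I can probe this by splitting a plateau sample three ways, measuring one part immediately and pelleting the others. One gets its own supernatant back and one gets fresh beads at the original concentration, both for 30 minutes. Specific gain only with fresh beads indicates depletion, while equal gains suggest time or handling.

Either way, I need successive 30-minute labellings, with 16, 48 and then 16 µg per million cells, continued until iron above antigen-negative controls is steady. One matched long incubation might do as well. I'll calculate force from that final load and test capture directly before ordering.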